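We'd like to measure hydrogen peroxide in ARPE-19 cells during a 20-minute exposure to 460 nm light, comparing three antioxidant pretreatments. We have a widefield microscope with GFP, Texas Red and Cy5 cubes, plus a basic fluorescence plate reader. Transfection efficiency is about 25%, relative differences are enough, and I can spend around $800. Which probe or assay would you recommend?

I'd use HyPerRed on the widefield with your Texas Red cube. It gives a peroxide-specific time course, and 25% transfection is plenty when you measure individual cells. Addgene plasmids and transfection reagent should fit your budget. Avoid HyPer7, which your 460 nm light would excite and bleach, and DCFH-DA, which photo-oxidizes.

Continuous blue light can bleach HyPerRed too, so raw traces may fall even while peroxide rises. Run the peroxide-insensitive HyPerRed-C199S under identical illumination, and look for the sensor fading less than this control. This controls for pH too. Pilot that comparison before testing antioxidants.

Image 24 to 48 hours after transfection at 37°C in HEPES-buffered HBSS with glucose, since riboflavin in culture medium generates peroxide under blue light. Record a five-minute baseline, then image every 30 seconds, briefly pausing the blue light for each frame. Finish with 100 to 200 µM peroxide to confirm responsiveness.

Subtract background and normalize each cell to its baseline. Then divide by the mean normalized C199S value for the same time point, irradiance and pretreatment. Ratios above 1 indicate increased peroxide, assuming both probes bleach alike. Include vehicle and unilluminated dishes, aiming for 20 cells per condition on each of three days, with matched irradiance.

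If light artifacts leave too little signal to correct, use Amplex Red on the plate reader, at roughly 540 nm excitation and 590 nm emission. It measures extracellular peroxide. Add it only to buffer collected after illumination, and check each antioxidant against a peroxide standard for interference.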